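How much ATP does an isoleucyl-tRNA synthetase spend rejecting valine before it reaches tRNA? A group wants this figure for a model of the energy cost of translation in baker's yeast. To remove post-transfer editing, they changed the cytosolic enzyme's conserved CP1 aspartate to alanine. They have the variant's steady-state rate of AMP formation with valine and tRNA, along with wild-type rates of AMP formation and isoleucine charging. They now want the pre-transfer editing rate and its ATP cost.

The usual shortcut is to judge the mutant's AMP output against wild-type rates, which assumes that a distant editing mutation leaves synthesis untouched. In the yeast enzyme, expect this substitution to slow steady-state charging roughly fourfold.

To see what is needed, count the adenylates. Each one that is transferred yields one AMP and one aminoacyl-tRNA, which the mutant no longer edits. Each one hydrolysed first yields only AMP. Hence k(AMP) = k(aa-tRNA) + k(edit), and

k(edit) = k(AMP) − k(aa-tRNA).

If the true charging rate is s and a borrowed value is 4s, the editing estimate falls short by 3s and may even turn negative. Both terms must therefore come from the mutant.

Run parallel steady-state reactions with valine under identical conditions, following AMP in one and Val-tRNA in the other, and allow for charging up to fivefold slower. The extra ATP spent per product is k(AMP)/k(aa-tRNA) − 1. A value near zero means no detectable pre-transfer editing. Otherwise, omit tRNA to see whether the editing depends on it.

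Never replace the measurement with a wild-type rate divided by four. If the model also needs a transfer constant, measure it in single turnover, since product release can limit steady-state charging.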